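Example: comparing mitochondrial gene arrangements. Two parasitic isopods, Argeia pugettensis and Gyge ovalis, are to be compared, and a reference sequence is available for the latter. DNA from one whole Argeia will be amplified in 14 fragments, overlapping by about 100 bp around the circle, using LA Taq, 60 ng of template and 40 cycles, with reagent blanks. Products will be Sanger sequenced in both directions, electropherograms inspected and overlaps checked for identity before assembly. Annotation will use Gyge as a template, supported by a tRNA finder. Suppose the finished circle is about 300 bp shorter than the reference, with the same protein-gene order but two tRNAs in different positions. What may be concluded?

Let's follow one mitochondrial circle. Extraction may nick or break it, and it then waits in buffer, but neither experience reorders its genes. In the tube it melts, receives primers and is copied every few minutes. Forty cycles introduce scattered base errors, which largely disappear in the consensus that Sanger sequencing reads.

Could we lose 300 bp along the way? Each stretch is copied continuously between its primers and shares about 100 bp with each neighbour. A segment omitted between fragments would leave ends that fail to match. To fool us, a repeat would have to provide a false overlap or let the polymerase skip within a fragment. That is mainly a concern in a repetitive control region, where we would look for multiple bands or mixed traces. It would alter the length without moving two tRNAs.

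Now our molecule has become a sequence, and we label it. Could Gyge mislead us? A template tends to pull annotations towards the reference order, so it is unlikely to invent a difference. Isopod tRNAs can be truncated and hard to recognise, so we check the anticodons and folds of these two, but sequence read through their flanking genes gives direct evidence of position.

We may therefore conclude that this Argeia has a mitochondrial genome about 300 bp shorter than the Gyge reference, with conserved protein-gene order and two differently placed tRNAs. The alignment will show where the length differs, probably mostly in noncoding DNA. Deciding which lineage rearranged requires an outgroup.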